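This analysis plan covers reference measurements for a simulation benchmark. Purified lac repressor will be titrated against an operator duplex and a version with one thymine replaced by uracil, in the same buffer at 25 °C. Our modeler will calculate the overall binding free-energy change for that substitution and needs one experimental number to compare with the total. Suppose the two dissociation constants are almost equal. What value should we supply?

We will supply ΔΔG = RT ln[Kd(uracil)/Kd(thymine)], with RT = 0.592 kcal/mol.

Similar affinities can mislead when used to decide whether a methyl is recognized. At one position in the phage 933W repressor's site, uracil hardly affects affinity despite altering the complex, and comparing C:G with 5-methyl-C:G exposes the methyl sensitivity. Our modeler, however, needs only the total and assigns nothing to a contact. The Kd ratio already includes any rearrangement, so it is the right measurement. We will run the two duplexes as planned and deliver the value with its uncertainty.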